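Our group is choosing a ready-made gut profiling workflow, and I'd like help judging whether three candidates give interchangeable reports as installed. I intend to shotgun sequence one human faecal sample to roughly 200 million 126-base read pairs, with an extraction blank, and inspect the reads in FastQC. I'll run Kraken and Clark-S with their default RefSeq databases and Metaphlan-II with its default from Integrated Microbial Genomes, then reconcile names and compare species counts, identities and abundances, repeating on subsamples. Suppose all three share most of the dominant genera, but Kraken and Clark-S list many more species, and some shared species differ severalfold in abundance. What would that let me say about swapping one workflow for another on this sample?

Let's start with what each report responds to. Kraken and Clark-S assign reads using short sequence matches across whole genomes, while Metaphlan-II measures coverage of clade-specific markers. A rare organism can give scattered genome matches without covering enough markers to be reported.

We might worry that the disagreement comes from the databases rather than the algorithms. Much of it could, since a species missing from one reference may vanish or be credited to a relative. But we are comparing workflows as installed, so the database is part of what we would swap. Even if it explained every discrepancy, our answer would hold.

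Now suppose the extra species weren't there at all. We could still see long lists, because misassigning just 0.01% of 200 million pairs gives 20,000 pairs to spread over false names. The blank helps identify reagent contaminants, and subsampling shows dependence on depth, but both real rare species and false calls accumulate with more reads. We therefore can't equate a longer list with better sensitivity.

We should also ask what abundance means. Read fractions favour large genomes, whereas marker coverage approximates the fraction of genome copies, and Kraken leaves ambiguous reads above species level. Together these could produce severalfold differences. Aligning the denominators may narrow the gap, but anyone exchanging the default reports would still meet it.

So we can say that, on this sample, the workflows broadly agree on which genera dominate but are not interchangeable for species counts, identities or abundances. Swapping Metaphlan-II for either of the others would change the report with no change in the biology. Whether Kraken and Clark-S can replace each other depends on their own pairwise agreement, since equally long lists can hold different names. We haven't established which is most accurate, and we should keep one workflow and database version for samples we intend to compare.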